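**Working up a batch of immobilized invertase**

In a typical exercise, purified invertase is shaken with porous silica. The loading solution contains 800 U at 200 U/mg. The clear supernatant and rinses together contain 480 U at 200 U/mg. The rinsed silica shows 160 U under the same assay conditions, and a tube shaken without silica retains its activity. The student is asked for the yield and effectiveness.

First compare the specific activity of the liquid before and after loading. It is 200 U/mg both times, so the ordinary calculation from activity is valid.

That calculation misleads when agitation with a carrier inactivates enzyme that stays dissolved, which can happen despite a stable carrier-free control. Inactive protein then lingers in the liquid and lowers its units per milligram. Counting the lost activity as bound would exaggerate yield and understate effectiveness, and both would have to come from protein depletion. Here, the enzyme recovered after contact with the silica is as active as it was at the start.

Proceed as usual. The activity removed from solution is 800 − 480 = 320 U. Yield is the activity removed divided by the activity offered, which gives 320/800, or **40%**. Effectiveness is the activity observed on the silica divided by the activity removed, which gives 160/320, or **50%**.

Thus two fifths of the enzyme is bound, and it works at half the rate of the free enzyme. No correction is needed.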